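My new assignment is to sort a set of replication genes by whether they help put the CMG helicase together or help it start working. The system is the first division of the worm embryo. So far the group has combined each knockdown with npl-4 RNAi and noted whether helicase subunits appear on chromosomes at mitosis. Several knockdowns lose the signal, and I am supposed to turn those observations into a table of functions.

It would be easy to enter every lost signal under assembly. But that rule would misfile SLD-2, whose depletion allows GINS recruitment and still leaves little CMG by mitosis. Nobody knows how often this happens, so each gene needs a direct look at initiation.

What I need most is the right moment. Replication starts while chromosomes are still compact from meiosis, and unwinding loosens them. Whichever step fails, they stay compact longer, and I can ask whether GINS arrived.

So I'll drop the npl-4 treatment and image tagged GINS and histone in the maternal pronucleus from the close of meiosis II until the chromatin disperses. For comparison I'll want untreated embryos, cdc-45 knockdowns for absent assembly, and mcm-10 deletions for sluggish activation.

Slowly dispersing chromosomes with no GINS above the nuclear background go in my assembly column, once I've verified licensing and the nuclear GINS pool. Those that keep GINS go provisionally under activation, pending a CDC-45 check. Normal-looking embryos earn a question mark, since the RNAi may be weak or another factor may compensate.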